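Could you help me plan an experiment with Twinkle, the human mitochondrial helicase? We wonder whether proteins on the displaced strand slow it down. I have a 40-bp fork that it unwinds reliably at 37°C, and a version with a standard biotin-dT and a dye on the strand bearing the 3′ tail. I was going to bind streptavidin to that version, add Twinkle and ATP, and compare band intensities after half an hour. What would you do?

I would put Twinkle on the DNA before the obstacle. Otherwise, fewer loaded enzymes will look just like slower ones. For CMG on short forks, attaching the obstacle first can mean about half as much product, with hindered loading the likely explanation. I cannot promise that this carries over to Twinkle, so the plan tests it.

First, secure the obstacle. Streptavidin can abandon standard biotin-dT once the strand is annealed, however stable it looks on the oligo alone. Get traptavidin or a PEG4-spaced biotin. Incubate the bound duplex with free biotin and no Twinkle for thirty minutes at 37°C, and choose another attachment if much comes off. Use a band shift to establish saturating conditions too, beginning with five to ten minutes of binding.

Second, preincubate Twinkle with roughly 5 nM bare fork. CMG is loaded with 0.1 mM ATPγS, but you must find conditions in which your enzyme binds without separating the strands.

Third, add excess traptavidin and wait for saturation. Then begin the reaction with your usual ATP concentration and plenty of free biotin. Include single-stranded competitor to limit the reaction to one round, and sample repeatedly, because one late point can conceal a pause.

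Fourth, quench each sample in buffer with 0.5% SDS, 20 mM EDTA and micromolar single-stranded DNA, and resolve it unheated on a native gel. Passage should yield a dye-labeled strand that still carries traptavidin.

Alongside this series, run your obstacle-first order and an obstacle-free fork. If only obstacle-first suffers, attribute the loss to loading. Make sure the proportion shifted matches with and without free biotin, so you know the protein was on before unwinding. As a control expected to block, place the biotin on the 5′-tailed strand, along which Twinkle moves.

Finally, if preloaded Twinkle still lags, measure duplex melting with and without the protein before calling the delay a collision. The protein might simply make the strands harder to separate.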